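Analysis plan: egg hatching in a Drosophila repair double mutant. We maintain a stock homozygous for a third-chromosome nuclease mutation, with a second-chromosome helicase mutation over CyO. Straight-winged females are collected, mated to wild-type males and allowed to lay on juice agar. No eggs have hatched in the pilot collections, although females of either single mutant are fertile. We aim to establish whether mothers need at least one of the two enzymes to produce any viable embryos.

All pilot females descend from one balanced stock, so genotype and parental balancer are confounded, however many eggs we count. In C. elegans, a balancer can affect the apparent viability of homozygotes that did not inherit it. For example, mus-81; him-6 looks completely lethal when derived from nT1 but is partly viable from hT2. The cause is unknown, the evidence is limited, and it does not establish any such effect for CyO. We will test our own zero as follows.

1. We will outcross both mutations at least four times and build a second stock, with the helicase mutation homozygous and the nuclease mutation over TM6B. This changes both the balancer and the balanced locus, and is the decisive step. If that stock cannot be kept, we will recover double homozygotes from unbalanced heterozygotes by genotyping.
2. From each route, we will assay only first-generation homozygous females, alongside both single mutants and wild type, under the same conditions.
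3. We will calculate hatched eggs divided by eggs laid for each female, keeping the routes separate.
4. We will express viabilities relative to wild type and compare the double with the product of the singles. A value clearly below that product indicates a synthetic reduction, even if some eggs hatch.
5. Separately, we will try to maintain double homozygotes without a balancer for several generations and genotype the survivors. A continuing line would rule out complete lethality in that background.
6. We will repeat with a second allele, making a background suppressor less likely.

Until then, we will report only that no eggs hatched from CyO-derived females and that the balancer may contribute. If the routes disagree, we will report both and favor the one supported by propagation and the second allele. If both give zero, complete lethality will be a well-supported conclusion.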